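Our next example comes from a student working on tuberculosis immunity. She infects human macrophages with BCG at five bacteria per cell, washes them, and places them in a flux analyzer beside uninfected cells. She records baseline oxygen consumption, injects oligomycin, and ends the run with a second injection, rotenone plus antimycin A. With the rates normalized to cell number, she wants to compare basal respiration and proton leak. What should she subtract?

She should subtract each well's own minimum after rotenone and antimycin A, just as usual. Taking it from the last baseline reading gives basal respiration, and taking it from the oligomycin minimum gives proton leak.

That background can mislead when heavily infected macrophages receive FCCP before the inhibitors. The final rate can then climb, even above baseline, and you need matched wells without FCCP to supply the background. But her run had only two injections, and neither was an uncoupler. Her wells already provide the right measurement, so she can go ahead.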